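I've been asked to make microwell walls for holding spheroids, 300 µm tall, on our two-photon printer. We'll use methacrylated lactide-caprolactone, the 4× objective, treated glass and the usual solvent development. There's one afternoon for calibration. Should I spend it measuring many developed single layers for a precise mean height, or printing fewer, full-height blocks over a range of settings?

The first appeals to me, but it measures a component when I need to know about connections. If something is sturdy in the middle and feeble at its edges, two copies can overlap and still part in a wash. Replication would never reveal that, because no specimen contains a joint.

My components are long voxels, probably well crosslinked only at their centres. I'd get a precise height, space the layers too widely, and end up with stunted or broken walls that let spheroids escape.

So, blocks. In this setup, layers that suggest 150 µm spacing stack soundly only up to about 30 µm. Turning up the power adds height without repairing the stack, and slower scanning won't help either. After a quick single-layer survival check, I'll print 100 × 100 × 300 µm blocks from 10 to 100 µm spacing, on the same glass, then develop them and view them side-on. I'll keep the widest spacing that consistently preserves shape and height, and scan faster to shorten the job.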